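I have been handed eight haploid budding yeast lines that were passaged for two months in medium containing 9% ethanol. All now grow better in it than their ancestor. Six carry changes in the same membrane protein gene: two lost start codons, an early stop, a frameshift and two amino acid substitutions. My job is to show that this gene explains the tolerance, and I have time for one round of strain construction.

Knocking the gene out is the natural first move, since most of these alleles look dead. But they might retain or alter some function, and a deletion could even be ethanol sensitive, making me discard the right gene. Agreement on a related stress or reporter would not exclude that. I will spend my one round rebuilding exact alleles, including a start loss and a substitution, at the ancestor's native locus. Any that matches its evolved clone in 9% ethanol is sufficient. A deletion, if I can borrow one, is only a comparator.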